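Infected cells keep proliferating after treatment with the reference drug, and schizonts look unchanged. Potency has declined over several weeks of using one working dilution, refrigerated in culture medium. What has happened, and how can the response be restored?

Most likely the working dilution has lost activity. Assuming this is buparvaquone against Theileria, it is very hydrophobic and can precipitate or stick to plastic during weeks in cold medium.

Discard it and make a fresh stock in dry DMSO, say 10 mM, stored as single-use aliquots at −20 °C in the dark. Dilute into warm medium just before use, keeping DMSO at or below 0.1%.

Run a 72-hour titration from about 1 to 500 nM with a vehicle control. Around 150 nM should shrink schizonts and slow growth.

If fresh drug also fails, test an early-passage thaw alongside. If only that responds, suspect resistance, switch to those cells and sequence the old line's parasite cytochrome b. If neither responds, replace the powder.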